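Can a measurement create its own result? Bright pulses used to monitor photosynthesis may do so in cold, strongly lit plants. Preliminary evidence suggests that pulsing more often than hourly mimics cold injury, possibly because damage outruns repair.

A measurement can conceal a result too. In yeast, a labelled piece of a prion protein can abolish the size difference between mutant and normal aggregates, perhaps by drawing in chaperones that fragment them. Neither probe is a bystander.

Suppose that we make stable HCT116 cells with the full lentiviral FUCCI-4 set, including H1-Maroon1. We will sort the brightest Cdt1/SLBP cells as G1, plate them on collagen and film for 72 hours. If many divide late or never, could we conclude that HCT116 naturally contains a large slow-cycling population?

Every filmed cell would contain a chromatin-bound label, built into its target like the yeast tracer and potentially, like the pulses, producing the apparent defect. Stable H1-Maroon1 can reduce U2OS proliferation, although evidence is slight and the mechanism unresolved. Separately, U2OS cells brightest for Cdt1 and SLBP are often quiescent or senescent. Both are suspicions in HCT116, but either could inflate the slow population, so withhold the conclusion and proceed as follows.

1. Delete H1-Maroon1 before packaging, since less frequent imaging cannot remove it. The other reporters cover G1, S and G2.
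2. Compare growth of parental, three-reporter and four-reporter cells. A histone effect should selectively slow the last.
3. Stain a parallel culture to locate Ki67-low, p21-high cells.
4. Repeat the movie, gating G1 on low Geminin, modest Cdt1 and moderate SLBP.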